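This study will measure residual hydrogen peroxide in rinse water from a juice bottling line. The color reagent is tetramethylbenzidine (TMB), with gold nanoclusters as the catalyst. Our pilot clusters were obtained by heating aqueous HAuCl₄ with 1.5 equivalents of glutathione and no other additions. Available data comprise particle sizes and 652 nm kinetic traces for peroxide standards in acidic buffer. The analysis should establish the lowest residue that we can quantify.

Catalyst preparation will be settled first, because the pilot clusters formed near pH 2 and would understate the achievable sensitivity. A new mixture will be adjusted to pH 10 with NaOH, then heated at 70 °C for 24 hours. Both preparations will be assayed near pH 3 with equal gold, using initial slopes corrected for cluster-free blanks.

Alkaline growth should raise activity about thirtyfold when peroxide is abundant. The benefit at trace levels is uncertain, so we will measure it across our standards and derive the quantification limit from the better preparation.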